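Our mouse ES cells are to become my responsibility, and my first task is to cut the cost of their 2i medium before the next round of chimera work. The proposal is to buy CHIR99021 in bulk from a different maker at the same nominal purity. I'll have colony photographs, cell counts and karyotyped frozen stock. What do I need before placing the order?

In rat ES cells, a different CHIR99021 source can leave half or more of the cells aneuploid within a few passages, behind matching labels and normal growth. That isn't established for mouse cells, but it is worth checking, and photographs won't do it. I'll request a sample, divide one unexposed vial between the products, and karyotype about 55 metaphases each after at least three passages. We'll keep our proven inhibitor unless the sample meets our euploidy requirement and the 95% interval on the difference excludes a loss we couldn't accept.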